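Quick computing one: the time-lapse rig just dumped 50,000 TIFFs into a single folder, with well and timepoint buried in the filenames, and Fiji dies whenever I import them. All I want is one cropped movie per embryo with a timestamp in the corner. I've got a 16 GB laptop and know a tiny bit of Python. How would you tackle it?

I'd write a short Python script that handles one frame at a time. Fiji is almost certainly running out of memory, and streaming avoids that. Install the tools with pip install tifffile pillow numpy imageio imageio-ffmpeg.

First, use pathlib and a regular expression to extract the well and timepoint from each filename. Group by well and sort timepoints as integers, or frame 10 will land before frame 2. Print the count per well to catch missing frames or extra channels.

Next, open each well's first, middle and last images in Fiji, draw a box that contains the embryo throughout, and record the well, x, y, width and height in a CSV, one row per embryo. Use dimensions divisible by 16 so the encoder doesn't resize them.

For each row, loop through the files with tifffile.imread, crop with img[y:y+h, x:x+w], and convert to 8-bit using fixed limits to prevent flicker. Stamp the elapsed time with Pillow's ImageDraw, then append the frame to an MP4 using imageio.get_writer at about 15 fps. Test one well first, and keep the TIFFs for measurements.

For only a few embryos, Fiji may be quicker. Import an Image Sequence with a well filter and the virtual stack option, duplicate your selected region, add time with the stack Label command and save as AVI.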